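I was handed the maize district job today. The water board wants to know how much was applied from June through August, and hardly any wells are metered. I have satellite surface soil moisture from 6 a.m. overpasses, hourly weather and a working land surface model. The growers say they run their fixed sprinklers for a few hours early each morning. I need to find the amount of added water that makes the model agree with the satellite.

I must put my candidate amounts into those morning hours. Pulses can leave modeled soil wetter on average, beyond any overpass timing effect, so a constant trickle would need extra water to match. With 0.01 cm³/cm³ worth 20% or more, I could overshoot by half despite excellent correlation. Findings differ among labs, so I'll check by running equal water both ways. Varying the total gives me S = Δmoisture/Δirrigation, and pulsed minus constant moisture at overpass times, divided by S, approximates the overshoot.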